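A single RNA interference construct can be used to silence a whole fungal gene family and test its importance in a host plant. However, members silenced in culture may escape in the leaf, possibly through cross-regulation. Normal growth there cannot show that the family is unnecessary.

Similarly, dye injected into a nerve tract is used to classify developing mouse cortical neurons by destination. A small injection leaves the earliest-born cells unlabelled, and placing all unlabelled cells in the other class can reverse the apparent birth order. Both arguments fail by presuming that a treatment reached everything it was aimed at.

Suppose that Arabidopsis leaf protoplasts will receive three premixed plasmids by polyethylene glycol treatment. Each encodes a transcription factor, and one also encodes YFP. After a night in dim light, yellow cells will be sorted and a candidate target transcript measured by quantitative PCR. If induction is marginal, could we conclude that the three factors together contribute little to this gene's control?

This argument also presumes complete coverage, and any exceptions would weaken the response. An unexpressed factor is the counterpart of an unsilenced gene, while calling yellow cells complete classifies them without direct evidence. A real requirement for all three factors could be overlooked.

The grounds for suspicion come from human A549 cells. After lipofection, only about half of expressing cells detectably express all three plasmids, for unknown reasons and regardless of extra DNA. Protoplasts may do better or worse, so withhold the conclusion until they are scored. One marker cannot settle it. Give each plasmid a reporter distinguishable from the others and from chlorophyll, and set thresholds by leaving out one plasmid at a time. Count the triple-positive share, and measure the transcript in cells sorted through all three gates.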